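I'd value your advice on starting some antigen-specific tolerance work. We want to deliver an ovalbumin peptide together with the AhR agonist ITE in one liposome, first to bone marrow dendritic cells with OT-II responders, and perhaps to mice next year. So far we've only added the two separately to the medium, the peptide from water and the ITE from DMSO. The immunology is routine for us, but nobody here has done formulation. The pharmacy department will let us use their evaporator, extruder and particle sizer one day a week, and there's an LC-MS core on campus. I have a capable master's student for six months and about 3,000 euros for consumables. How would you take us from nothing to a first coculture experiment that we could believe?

I'd use thin-film hydration and extrusion, with ITE in the film and peptide in the buffer. Spend the first month making blanks and establishing LC-MS assays for both cargoes, the next two on loading, and the last three on cells. Allow roughly 700 euros for lipids, 700 for cargoes, 600 for membranes and columns, and 1,000 for LC-MS, but get the core's quote first. Kenison and colleagues' 2020 PNAS paper on ITE and peptide nanoliposomes is a useful precedent.

Start with 20 µmol of POPC, POPG and cholesterol at 70:10:20, plus 1 mol% ITE, dried from chloroform and methanol. Hydrate in 1 mL of endotoxin-free HEPES-buffered saline containing 1 mg OVA 323-339. Freeze and thaw five times, then extrude 21 times through 100 nm at room temperature. Remove free cargo on Sepharose CL-4B, sterile filter and refrigerate in the dark. Aim for 100 to 150 nm with a polydispersity below 0.2. Drying several films at once and freezing them under argon saves pharmacy time.

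Measure both cargoes in the final product and dose by those values. Peptide capture of around 10% or less is normal, and more concentrated lipid improves it. The main risk is ITE leaking onto serum proteins, so incubate liposomes in complete medium at 37 °C, separate them again and assay at one and 24 hours. If it escapes quickly, try another lipid composition or PLGA particles before going into mice.

For the coculture, pulse the dendritic cells across three doses, with and without LPS, and wash before adding labelled naive OT-II cells. Compare untreated cells, blanks, each single-cargo liposome, those two mixed, the co-loaded liposome and dose-matched free compounds. Confirm AhR activation by Cyp1a1 induction, then read proliferation, Foxp3 and cytokines around day four.

I'd believe an effect reproduced with three independent, endotoxin-tested batches and separate marrow preparations. Don't be discouraged if mixed and co-loaded liposomes perform equally, since cells in a dish encounter both anyway.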